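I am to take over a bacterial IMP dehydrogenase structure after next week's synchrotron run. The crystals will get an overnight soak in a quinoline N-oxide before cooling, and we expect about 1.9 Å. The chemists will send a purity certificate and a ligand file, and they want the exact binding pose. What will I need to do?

The N-oxide group is what catches my eye. Its oxygen can turn up on a ring carbon in such structures, and their ligand file would hold it on nitrogen regardless. The certificate only tells me what goes into the soak.

So I need a difference map before building, with the pocket's waters removed. After excluding a ring flip, I'll see whether the oxygen density touches nitrogen or sits 1.2–1.4 Å from a neighboring carbon, indicating migration. I'll deposit whichever isomer that supports, and my report will name both what we soaked and what I built.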